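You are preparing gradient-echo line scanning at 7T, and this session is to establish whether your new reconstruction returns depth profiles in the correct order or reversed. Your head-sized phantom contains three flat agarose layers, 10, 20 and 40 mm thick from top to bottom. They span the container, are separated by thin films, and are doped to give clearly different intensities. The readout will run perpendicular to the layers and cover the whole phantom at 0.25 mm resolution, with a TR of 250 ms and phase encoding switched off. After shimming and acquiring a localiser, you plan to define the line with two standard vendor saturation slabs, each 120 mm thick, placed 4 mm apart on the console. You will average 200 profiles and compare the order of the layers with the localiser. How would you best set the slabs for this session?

A saturation slab has soft edges, and for a given pulse they widen with its thickness. If the transition is a tenth or so of the width, each 120 mm slab has an edge of roughly 12 mm, against a gap of only 4 mm. I should therefore expect the intended line to be partly saturated. Imperfectly suppressed agarose outside it could contribute as much signal or more, particularly with the uneven transmit field at 7T.

Would that change the order I see? The layers are flat, span the container and lie perpendicular to the readout. Signal from beside the line therefore has its boundaries at the same depths as signal from within it. With phase encoding off, these contributions collapse into the same three bands. Their brightness may change, but leakage cannot move the thin layer to the other end.

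Losing too much signal would matter, though I have plenty of room. Two hundred profiles take 50 seconds and improve the signal-to-noise ratio about fourteenfold, so even a tenth of the signal would give a cleaner average than one unsaturated profile of the line. The thinnest layer also spans 40 samples. Saturation and the short TR could rank the intensities differently from the localiser, but widths of 40, 80 and 160 samples identify the layers independently, and that sequence is unmistakable when reversed.

The geometry looks secure as well. The readout covers the whole phantom, so nothing should wrap around. Even at a low bandwidth of 50 Hz per pixel, a residual offset of 100 Hz after shimming would shift a boundary by only half a millimetre. Sharper pulses or thinner slabs would be worth developing for a narrow patch of cortex, but here they would take scanner time without changing the answer.

I will keep the two 120 mm slabs 4 mm apart, as planned, and match the layers to the localiser by thickness. I am confident that this will show whether the reconstruction is reversed, although it will not establish how narrow the line is.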